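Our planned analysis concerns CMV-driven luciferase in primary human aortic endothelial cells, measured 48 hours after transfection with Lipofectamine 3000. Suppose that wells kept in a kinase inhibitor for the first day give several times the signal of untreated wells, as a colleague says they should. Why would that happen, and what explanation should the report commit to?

Expected effect. MRT67307 increases transgene protein four- to fivefold in these cells when it remains after transfection. Exposure confined to pretreatment or the transfection itself is ineffective.

Interpretation. The cause is unsettled. Inhibiting TBK1/IKKε may relieve suppression by cGAS–STING DNA sensing, but another target, such as autophagy, could be responsible. Luciferase readings cannot separate these explanations.

Decision. We will add 5 µM just before the complexes, renew it after the 4-hour rinse, remove it at about 24 hours and read at 48. We will report the fold increase without assigning a mechanism.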